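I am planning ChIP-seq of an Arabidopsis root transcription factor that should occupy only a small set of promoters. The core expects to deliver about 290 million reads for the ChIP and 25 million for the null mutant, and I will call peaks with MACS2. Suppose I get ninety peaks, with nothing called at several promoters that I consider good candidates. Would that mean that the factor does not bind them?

The usual reading is that a site uncalled at such depth must be empty, but that assumes extra reads can only help the caller. For NLRC5 in mouse T cells, default MACS2 2.0.10 finds only about half as many peaks in a very deep library as in random subsets of it, and the missing peaks include real sites. For my plant factor and software version, this is a risk to check.

I will draw five random subsets of 30 million ChIP reads, treating that size as a starting point. Each subset and the whole library get the same mutant control and default settings at q = 0.05. Then I will compare coordinates to find peaks that recur in the subsets but are absent from the whole-library call. Those need a biological replicate or ChIP-qPCR against the mutant, since all my subsets inherit one library's artifacts.

Weak sites can escape either call, so I will also view the candidate tracks. If the missing peaks are confirmed, I will build my list from the subsets. If the full call holds every recurring peak, I will keep all the reads.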